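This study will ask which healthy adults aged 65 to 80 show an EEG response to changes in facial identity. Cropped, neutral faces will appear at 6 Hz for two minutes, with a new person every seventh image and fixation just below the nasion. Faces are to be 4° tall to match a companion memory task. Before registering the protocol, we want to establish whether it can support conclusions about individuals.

In young adults, shrinking faces to 3° often makes the identity response undetectable in two minutes, although the base response almost always remains significant. Detection levels off around 6.7°. Older adults may need a different size, so our 4° faces risk making ordinary participants look impaired.

We will therefore pilot 8–10 people from our age range, interleaving four one-minute trials at 4° with four at 8.5°. For each person and size, we will pool occipitotemporal electrodes and sum harmonics one to nine of 6/7 Hz, excluding the seventh. Detection will require z > 1.64 against neighboring bins. A significant base response will not count as evidence that the size is adequate.

In the main study, nobody will be classed as a weak discriminator until the failure repeats and other fixation positions have each been recorded twice.

We will retain 4° if pilot identity amplitudes and individual z-scores are similar across sizes. If they are clearly lower, we will lengthen recording, provided four trials recover responses that two miss. Otherwise, we will adopt 8.5°.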